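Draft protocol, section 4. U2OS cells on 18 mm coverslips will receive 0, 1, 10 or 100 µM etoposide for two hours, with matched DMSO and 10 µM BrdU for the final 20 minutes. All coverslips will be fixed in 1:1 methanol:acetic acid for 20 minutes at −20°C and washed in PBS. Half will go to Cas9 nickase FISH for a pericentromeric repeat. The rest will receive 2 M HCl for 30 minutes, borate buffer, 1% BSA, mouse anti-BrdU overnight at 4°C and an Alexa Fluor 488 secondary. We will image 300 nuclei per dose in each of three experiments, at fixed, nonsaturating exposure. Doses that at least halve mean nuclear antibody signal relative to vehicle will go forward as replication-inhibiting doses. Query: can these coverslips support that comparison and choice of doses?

The fixative appears to have been chosen for the FISH, so I first need to know whether it suits the antibody half. Methanol and acetic acid extract proteins and can destroy protein epitopes, which would worry me for many damage markers. But BrdU is covalently incorporated into DNA, which this fixation retains, and alcohol and acid fixation is a conventional preparation for detecting it. The solvents also permeabilize the cells, so I don't need a detergent step.

Could etoposide change access to the epitope? If detection relied on native or gently opened DNA, drug-induced breaks and resection could expose more BrdU and mask inhibition. Here, though, 2 M HCl denatures DNA at every dose, and borate neutralizes it before the antibody arrives. The nickase goes on separate coverslips and cannot contribute. Acid might release some fragmented DNA, but I would not expect breaks from this treatment to produce enough small fragments to mimic a halving.

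Next I consider the mean, since it includes nuclei outside S phase. After a long treatment, a lower mean could reflect cell cycle redistribution or selective death. Two hours is short against a typical U2OS cycle of about a day, and extensive apoptosis is unlikely that early. The pulse comes while the drug is present, so reduced signal should mostly reflect reduced synthesis. Slower forks and less origin firing would both count, which is appropriate for a claim of replication inhibition.

Assuming about 40% of cells are in S phase, I get roughly 120 labeled vehicle nuclei per experiment, enough across three experiments to resolve a twofold change. Fixed, nonsaturating exposure preserves the comparison. Antibody signal need not be exactly proportional to synthesis, but the criterion is defined on signal, and ordinary background would only make it somewhat conservative.

I am confident these coverslips can support both the comparison and the choice of doses, and I would keep section 4 as written.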